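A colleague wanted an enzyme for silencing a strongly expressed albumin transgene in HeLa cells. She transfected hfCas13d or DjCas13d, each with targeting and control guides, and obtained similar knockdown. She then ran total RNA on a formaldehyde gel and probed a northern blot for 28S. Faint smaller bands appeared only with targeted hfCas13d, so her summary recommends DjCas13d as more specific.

These lanes compare different orthologs, which may prefer different bystander RNAs. DjCas13d can leave 28S whole while dysregulating hundreds of genes, and the generally cleaner hfCas13d sometimes cuts it. However sensitive the blot, it cannot rank or disqualify either enzyme. She should repeat the transfections in triplicate, using one backbone carrying untargeted mCherry. At 48 hours, she should divide each enzyme's background-subtracted fluorescence with the targeting guide by that with its own control guide. At similar knockdown, the ratio nearest one wins, because reporter loss tracks transcriptome damage better.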